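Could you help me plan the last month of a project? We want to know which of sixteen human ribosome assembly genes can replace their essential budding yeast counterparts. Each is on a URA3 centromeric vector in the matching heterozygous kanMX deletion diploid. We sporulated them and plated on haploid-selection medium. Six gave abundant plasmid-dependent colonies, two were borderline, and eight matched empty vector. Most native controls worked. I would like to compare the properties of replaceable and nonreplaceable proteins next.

Spend the month dissecting tetrads for the ten negative or borderline genes, because your nonreplaceable group may contain working proteins. Selection plates can lose around a third of real rescues, sometimes including the native gene's. Background may hide weak growth, so a successful native control does not excuse a gene from retesting.

1. Dissect twenty tetrads per construct on nonselective medium, with empty-vector and native controls. Allow a week for slow colonies.
2. Look for tetrads with three or four survivors, however small. Three is enough, since some spores miss the plasmid.
3. Replica-plate. Rescued spores grow on G418 and without uracil, but die on 5-FOA.
4. Continue until about fifteen wild-type spores carry plasmid, which implies that a similar number of deletion spores received it.
5. Score recurring rescued spores as complementation, and as partial if consistently smaller than native-rescued ones. Score their absence as negative only if the native gene rescues. Native failure or surviving empty-vector deletion spores leaves the gene unresolved.

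The miss rate is loosely established and other labs report mixed results, so tabulate both assays separately to check yours. Even tetrad negatives may reflect expression, localization, or codon usage.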